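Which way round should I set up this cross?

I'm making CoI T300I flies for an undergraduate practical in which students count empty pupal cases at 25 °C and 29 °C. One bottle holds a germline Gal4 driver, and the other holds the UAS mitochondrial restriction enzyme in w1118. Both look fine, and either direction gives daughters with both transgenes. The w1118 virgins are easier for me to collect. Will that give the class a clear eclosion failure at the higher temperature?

Best answer: The eclosion block takes two mitochondrial variants, T300I itself and leucine at position 109 of CoIII. Leucine does no harm alone, so you can't spot it by looking at a bottle. Most stocks, including the w1118 that has been tested, have proline there, and T300I on that background is essentially healthy. Your convenient direction will probably leave students counting empty cases at both temperatures.

Because only mothers pass on mtDNA, let sequence decide. Read the mitochondrial coding region from both bottles and compare it with the original mutant or its parent stock. The original came from a germline driver, but a similar label doesn't guarantee that yours matches.

If your driver matches and is homoplasmic for leucine, use driver virgins and enzyme males, then keep breeding through daughters. If both bottles have proline, get a leucine stock and cross the transgenes in from fathers.

Finally, verify that your mutants are homoplasmic at both sites, put them and the donor control on the same nuclear background, and try 29 °C yourself before writing the handout.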